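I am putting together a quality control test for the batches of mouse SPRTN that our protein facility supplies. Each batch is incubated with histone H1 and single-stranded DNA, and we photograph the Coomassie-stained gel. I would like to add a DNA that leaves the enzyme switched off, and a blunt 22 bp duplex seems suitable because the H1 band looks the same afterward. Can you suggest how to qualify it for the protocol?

Your duplex may well be an activator. Short blunt DNA can make SPRTN trim roughly 2 kDa off H1's C-terminus, and the stained remainder can look uncut. Check your mouse enzyme using H1 with a single dye on a cysteine at the C-terminal tip, cleaned of free dye. Run a time course with purified duplex on Tris-Tricine, retain the front, and image whole lanes before staining. If even one tiny fluorescent peptide accumulates beyond the no-DNA and no-enzyme reactions, reject the duplex and use the no-DNA reaction as your negative control.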